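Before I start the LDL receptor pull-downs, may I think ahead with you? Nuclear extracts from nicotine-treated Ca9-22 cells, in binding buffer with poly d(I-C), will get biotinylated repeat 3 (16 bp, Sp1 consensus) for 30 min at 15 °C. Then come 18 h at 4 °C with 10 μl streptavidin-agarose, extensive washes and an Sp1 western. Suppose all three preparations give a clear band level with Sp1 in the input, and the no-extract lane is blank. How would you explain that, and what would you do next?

If I imagine this result misleading me, the step I can't see is how Sp1 reached the beads. The blank no-extract lane excludes a reagent-derived band, but it would also be blank if Sp1 stuck to agarose, streptavidin or biotin. How likely is that? Sp1 has no particular affinity for those materials, and 10 μl of extensively washed resin should retain little. I could believe a faint background, but a clear band is much better explained by its roughly nanomolar affinity for a consensus site.

Could it be binding just any DNA? Poly d(I-C) should absorb much of that activity, and a 16 bp duplex offers little room beyond the site itself, so I think that is a minor contribution too.

I'd read the band as Sp1 from these extracts binding repeat 3 in vitro. Next I'd confirm sequence dependence with excess unlabelled wild-type versus mutant competitor, including a beads-only lane. Then I'd compare equal amounts of untreated and nicotine-treated extract, since this result doesn't yet show that nicotine changes binding. Sp1 ChIP-qPCR at the LDLR promoter would test occupancy in cells, and Sp1 knockdown would test whether induction requires it.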